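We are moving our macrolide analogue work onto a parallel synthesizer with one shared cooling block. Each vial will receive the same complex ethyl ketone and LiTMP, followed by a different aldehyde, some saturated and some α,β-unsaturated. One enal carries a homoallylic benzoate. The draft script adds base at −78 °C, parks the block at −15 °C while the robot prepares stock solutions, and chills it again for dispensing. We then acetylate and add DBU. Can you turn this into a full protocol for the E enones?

The essential change is to remove the wait at −15 °C. Enolization temperature can determine the eventual alkene ratio, and exceeding −30 °C could put roughly 25% Z into every product on the block. Do not expect the second chilling or the elimination to erase that history.

1. Prepare all stocks beforehand. Replace the homoallylic benzoate with a TBS ether, because DBU can eliminate it to give a triene. Prefer silyl ethers on the ketone too, as remote acetates or carbonates can cause degradation during coupling.
2. Put a probe in a representative reaction vial. With the ketone at about 0.05 M in dry THF under inert gas, dispense 2 equivalents of LiTMP dropwise at −78 °C and stir for 30 minutes.
3. Raise the contents only to −50 °C, for 20 minutes. This is normally sufficient for complete aldol conversion.
4. Chill to −78 °C, deliver 1.5 equivalents of aldehyde and stir for 2 hours. Quench with aqueous bicarbonate, chromatograph and combine each vial's diastereomers.
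5. Treat each pool with 4 equivalents of acetic anhydride and 5 of DMAP in THF for 30 minutes at 0 °C. Add pH 7 buffer and purify.
6. Eliminate with 35 equivalents of DBU in THF overnight at room temperature, then quench with pH 7 buffer.
7. Integrate the β-vinyl NMR signals before purifying. E is usually the downfield one, around δ 6.6 for enones or δ 7.0 for dienones. Verify it by an NOE between the α-methyl and γ-protons. Plan on 60–65% overall.

The size of the penalty rests on limited experience with saturated aldehyde coupling. Cold enolization also works with an enal, but the Z fraction after warming is only an estimate there. Before filling the block, take one aldehyde of each class through all three reactions at two enolization temperatures. If a production run overheats, repeat it colder or schedule isomer separations.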